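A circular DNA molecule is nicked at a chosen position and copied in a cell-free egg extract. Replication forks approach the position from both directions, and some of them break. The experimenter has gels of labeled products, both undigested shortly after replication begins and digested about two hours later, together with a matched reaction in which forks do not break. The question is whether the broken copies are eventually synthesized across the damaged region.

Start with N replicated plasmids, of which a fraction f suffer collapse. Each collapse gives one linear daughter and one circle, while every other plasmid gives two circles. Thus L = fN and C = (2 − f)N, so early monomer signals give f = 2L/(L + C).

If a fraction r of broken daughters finish synthesis, the spanning fragment, normalized to a control fragment and the matched reaction, is ideally

S = 1 − f/2 + rf/2.

Repair is therefore the excess over 1 − f/2, after allowing for replication efficiency.

That excess, rf/2, seems to reward raising f by stacking Cas9 nickase targets. However, r depends on how the nicks are made. Five tandem targets can push it below detection, perhaps because Cas9 remains bound. Intermediate numbers are untested.

There are two ways to preserve r. Use one Cas9 target, measure f, and run about six replicates to resolve the small excess. Alternatively, nick tandem sites on one strand with an endonuclease, purify the enzyme away, and inhibit resealing with Tet repressor on flanking operators. This brings f close to one while permitting repair.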